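A boronate column, which captures proteins carrying attached sugar, is customarily loaded in 250 mM ammonium acetate. With an acidic protein, that much salt can retain sugar-free molecules too, possibly by weakening the electrical repulsion that keeps them off the resin. The extent of modification is then overstated. More generally, a routine ingredient can be plentiful enough to decide what binds where.

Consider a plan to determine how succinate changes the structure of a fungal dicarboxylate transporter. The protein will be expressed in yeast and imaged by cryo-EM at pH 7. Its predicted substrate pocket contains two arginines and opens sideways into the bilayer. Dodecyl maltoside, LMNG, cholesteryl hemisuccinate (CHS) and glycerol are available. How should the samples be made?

Choosing a detergent mixture means choosing what will press against the protein in every sample, where even modest affinities matter. CHS is the customary helper here, as salt is on the column, and micelles concentrate it. The likely chemistry differs, however. In a malate-activated channel, CHS can insert its sterol into a lateral opening and occupy the ligand's arginines with its succinate, apparently trapping lipid-plugged states.

Whether this transporter behaves likewise is unknown, but its exposed pocket justifies suspicion. Structures with and without substrate might match, and the absent bilayer would get the blame.

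Whereas the column's salt is merely lowered, CHS should be left out, since it can remain bound at micromolar levels. Try extraction in dodecyl maltoside alone, followed by exchange into LMNG. Collect data with and without succinate, and classify on the pocket and neighbouring lipid density without symmetry. If the protein survives only with CHS, inspect the arginines for adjoining sterol density, and report any unchanged structure as a result obtained in CHS.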